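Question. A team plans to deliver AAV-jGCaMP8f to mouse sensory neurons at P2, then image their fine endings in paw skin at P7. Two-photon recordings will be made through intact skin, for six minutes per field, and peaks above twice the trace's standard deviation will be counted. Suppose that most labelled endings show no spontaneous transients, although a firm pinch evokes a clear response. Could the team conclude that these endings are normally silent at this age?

Model answer. Surgical damage is the usual suspect when nerves are quiet, but the skin here is never cut. The difficulty is that absence is being inferred from very thin structures whose supply of reporter is unknown. A weakly glowing object has large random fluctuations relative to its signal. Strong responses still stand out, while slight ones leave no recognisable mark.

Five days of viral expression may put only a little indicator in these distant endings. The pinch would show that intense stimulation is detectable, but would not establish that small spontaneous transients are. The team could therefore be calling active endings silent.

Afferent terminals in the pre-hearing cochlea illustrate the risk. Labelled neonatally with AAV-jGCaMP8f, they appear roughly ten times less active than with transgenic GCaMP6, probably because low expression hides small events. Whether skin endings suffer likewise needs testing, so the team could conclude only that few events crossed its threshold.

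To measure resting activity, it should favour ample expression over a recent indicator design, and repeat the recordings in a transgenic GCaMP6 line with good live labelling of these endings. Depth, duration and detection criteria should be kept the same, and rate plotted against baseline brightness and noise. If scarce indicator is responsible, dim endings should look quietest and the brighter transgenic endings should reveal more events. In that case, the team should take its baseline from the transgenics and treat the viral figure as a lower bound.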